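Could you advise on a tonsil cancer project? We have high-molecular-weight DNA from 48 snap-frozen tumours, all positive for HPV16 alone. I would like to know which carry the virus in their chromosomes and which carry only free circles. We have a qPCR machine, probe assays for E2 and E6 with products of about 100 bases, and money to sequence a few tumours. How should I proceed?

Your E2 assay responds only when a break or deletion interrupts those 100 bases. A virus opened elsewhere, including in L2 or L1, will look episomal, so cover everything from E1 through L1.

1. Design five HPV16 probe assays of 1–2 kb spanning E1, E2, E4/E5, L2 and L1 with minimal gaps. Add an E6/E7 reference of similar length, so that fragmentation does not imitate integration.
2. Lengthen extension, run each separately with its own standard curve, and verify efficiency.
3. Calculate R = lowest tile count / E6/E7 count. One depleted tile is enough.
4. Provisionally call R above 0.9 presumed episomal, 0.1–0.9 mixed and below 0.1 integrated. Lower the upper cutoff if intact controls, processed like the tumours, fall beneath it.
5. Flag negatives above roughly 40 viral copies per cell (2 × E6/E7 / a single-copy human gene), because episomes mask integrants.

These thresholds come from cervical DNA, so spend your sequencing budget checking that tonsil junctions match the depleted tiles. Deleted episomes can look integrated, and full-length tandem integrants can look episomal.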